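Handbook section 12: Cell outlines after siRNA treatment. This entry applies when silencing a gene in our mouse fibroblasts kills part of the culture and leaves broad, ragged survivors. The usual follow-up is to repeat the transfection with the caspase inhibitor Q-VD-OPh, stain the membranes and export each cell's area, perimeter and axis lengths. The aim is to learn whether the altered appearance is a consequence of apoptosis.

1. Run control, inhibitor alone, siRNA alone and both together, and confirm reduced death. The inhibitor-only wells matter most, because a blocker may itself change morphology. DIAP1 can enlarge fly intestinal stem cells, whose outlines are more convoluted at larger sizes. That limited evidence does not cover Q-VD-OPh or fibroblasts, so measure both effects here.
2. Compare areas first. If the inhibitor enlarges cells, only additional enlargement supports independence from apoptosis. Equal enlargement settles nothing.
3. Calculate form factor, 4π × area/perimeter². Record major/minor axis too, because elongation also lowers the score.
4. Plot form factor against area, with Spearman correlations for each condition. If they are related and area distributions differ, compare similarly sized cells and give their counts. Otherwise, size shifts could imitate persistence or rescue.
5. Test the combined treatment against inhibitor alone for persistence and against siRNA alone for rescue. Use medians from independent cultures, because neighbouring cells are not independent.
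6. Try other size limits to check stability. Include unadjusted results, since the siRNA may truly enlarge cells.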